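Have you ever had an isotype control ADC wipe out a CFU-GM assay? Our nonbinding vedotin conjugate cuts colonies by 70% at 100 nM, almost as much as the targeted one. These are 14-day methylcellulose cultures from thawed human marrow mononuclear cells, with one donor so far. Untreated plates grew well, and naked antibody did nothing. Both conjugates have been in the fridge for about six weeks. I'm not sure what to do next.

That's a recognized result with vedotin conjugates at 100 nM, and it doesn't mean your control is faulty. At DAR 4 you're adding 400 nM of MMAE, so releasing under 1% can suppress colonies. Over 14 days, maturing myeloid cells can do that through secreted proteases and nonspecific uptake. Free drug or aggregates in the stored stocks are the next suspects, followed by Fc receptor uptake.

First check both stocks by SEC and for free MMAE by LC-MS. Without LC-MS, spin some through a 30 kDa filter and test the filtrate on a sensitive cell line for three or four days. Desalt if you find free drug, and replace aggregated material.

Then titrate both conjugates in threefold steps from 300 down to about 0.1 nM, with free MMAE at 0.01 to 10 nM. Include a freshly desalted isotype arm, and use two or three donors before concluding anything. Compare IC50s, because one high concentration can hide a substantial targeting window. Overlapping curves are expected if progenitors lack your target.

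If clean material still kills, try Fc blocking or an Fc-silent version to test receptor uptake. Purified CD34 cells exposed for 24 hours, washed and then plated will reduce the contribution from accessory cells and extracellular cleavage. Keep a continuous exposure arm too, since that toxicity may be relevant to clinical neutropenia.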